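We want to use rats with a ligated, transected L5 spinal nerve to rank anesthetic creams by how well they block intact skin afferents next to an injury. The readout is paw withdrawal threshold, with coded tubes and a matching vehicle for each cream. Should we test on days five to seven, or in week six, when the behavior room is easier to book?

Best answer: Rubbing on cream can itself shift thresholds, but your vehicles cover that.

What separates the options is how long you trust surgery to keep one population of fibers away. Cut axons regrow, so tissue that initially holds only survivors can later hold a mixture. By week six your creams might act on regenerated L5 endings too, and you would ascribe the whole effect to intact ones.

Take days five to seven. Rat L5 can form an inconspicuous, translucent bypass around the tie, conducting from the sciatic nerve at two weeks and entering the paw at three to four. Even at 4 mm/day, a week allows only 28 mm of a journey of about 100 mm. Use one consistent site in L4 territory.

Whether regenerated fibers drive withdrawal is unsettled, and thresholds can't tell you. If testing slips to three weeks or beyond, either exclude L5 reconnection by terminal root recording or report that the ranking may reflect both populations.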